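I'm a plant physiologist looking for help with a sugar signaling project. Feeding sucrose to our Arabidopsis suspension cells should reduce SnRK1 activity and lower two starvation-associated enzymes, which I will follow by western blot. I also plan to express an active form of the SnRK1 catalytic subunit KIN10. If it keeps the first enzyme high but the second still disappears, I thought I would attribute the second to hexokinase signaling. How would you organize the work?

I would examine KIN11 before crediting hexokinase. Your cells have that second catalytic subunit too, and supplying KIN10 need not replace it. Related kinases split their outputs in cultured pancreatic cancer stem-like cells, where Sox2 mainly requires JNK1 and survivin mainly requires JNK2. Whether your plant enzymes are divided that way needs testing.

The most informative step is to silence KIN10 and KIN11 individually, using specific artificial microRNAs beside a nontargeting one. Do this in low sugar, when SnRK1 is active. Probe every extract for both enzymes and both subunits, so that you can match each enzyme to the subunit actually lost. Should neither knockdown affect the second enzyme, silence the two together.

Alongside this, deplete the shared activating kinases SnAK1 and SnAK2, with and without sucrose, and suppress SnRK1 as a whole without adding sugar. These comparisons ask whether losing the family's activity reproduces feeding.

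Your KIN10 result would stand for the first enzyme. Leave the second unassigned for now, and if it follows KIN11, try active KIN11 in sucrose-fed cells next.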